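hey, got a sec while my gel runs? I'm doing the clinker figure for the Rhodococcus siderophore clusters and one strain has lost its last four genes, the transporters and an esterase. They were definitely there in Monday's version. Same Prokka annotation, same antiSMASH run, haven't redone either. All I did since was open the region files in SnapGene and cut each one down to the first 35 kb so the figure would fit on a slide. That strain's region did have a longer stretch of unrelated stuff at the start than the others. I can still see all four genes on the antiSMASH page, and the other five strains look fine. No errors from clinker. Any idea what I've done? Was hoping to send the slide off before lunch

You almost certainly cut them off with the 35 kb trim. That strain's longer stretch at the start pushes its cluster further along, so the last four genes fell past the cutoff. Check the end of the trimmed file in SnapGene to confirm.

- Reopen that strain's original region GenBank file, or download it from the antiSMASH page if you saved over it.
- Trim the unrelated start instead, keeping the whole cluster plus about 500 bp on each side.
- Export as GenBank and rerun clinker, with the old trimmed file out of the input folder.

Glance at the last gene in the other five before sending, since they got the same cut. You should easily make lunch.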